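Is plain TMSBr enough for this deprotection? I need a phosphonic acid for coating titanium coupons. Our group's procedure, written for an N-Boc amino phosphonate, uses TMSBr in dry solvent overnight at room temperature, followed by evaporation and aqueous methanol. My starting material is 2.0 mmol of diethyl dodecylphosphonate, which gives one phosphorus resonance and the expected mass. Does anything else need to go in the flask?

Your substrate carries only a plain alkyl chain beside the phosphonate, so TMSBr alone will do.

Extra reagents matter when a nucleophile appears during cleavage. A diethyl ester releases two equivalents of ethyl bromide, and an amine losing its Boc group in that mixture can become ethylated even without base. That is when 3-mercaptopropyl silica and triethylamine are worth including together. You will also generate ethyl bromide, but you have no amine or comparable group for it to attack. The silica would just consume reagent, and the base would leave salts to remove.

Dissolve your ester in dry dichloromethane under nitrogen, add about 8 mmol of TMSBr dropwise at 0 °C, and leave it overnight at room temperature in the hood. Once a quenched sample shows complete cleavage, evaporate, stir with aqueous methanol for an hour and dry the product.

Confirm the mass, a single phosphorus resonance and loss of the O-ethyl methylenes around 4 ppm. If monoester remains, dry the material and repeat the treatment before coating.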